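A glow from a tiny metal well can suggest that a dye-labelled protein has bound its anchored partner. But protein stuck to the well also glows, so microscopists can count binding that never occurred.

A fluorescent sensor embedded in charged fibres can stay dark after refolding in low salt, probably because the fibre obstructs its empty pocket by attraction. Both readings invite us to attribute the mounting's behaviour to the specimen.

**Exercise.**

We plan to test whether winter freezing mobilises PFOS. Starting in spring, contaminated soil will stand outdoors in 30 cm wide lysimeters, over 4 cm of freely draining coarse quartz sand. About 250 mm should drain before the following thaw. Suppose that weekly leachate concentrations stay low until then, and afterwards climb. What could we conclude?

**Solution.** An unexamined surface again lies between process and reading, where it can accumulate dilute molecules. Like the well and fibres, the bed could shape the signal, suppressing early concentrations and creating a rise that we would attribute to frost.

Here retention occurs at air-water interfaces rather than on the solid. Drained sand postpones PFOS breakthrough by approximately 65 mm of drainage per centimetre, give or take severalfold. A rise near 260 mm could therefore happen without freezing.

Omit the sand in favour of stainless mesh, or keep the base's delay below a tenth of expected drainage. Confirm under unsaturated flow that PFOS keeps pace with bromide through that base, and finish by extracting any underlayer, including its pore water.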